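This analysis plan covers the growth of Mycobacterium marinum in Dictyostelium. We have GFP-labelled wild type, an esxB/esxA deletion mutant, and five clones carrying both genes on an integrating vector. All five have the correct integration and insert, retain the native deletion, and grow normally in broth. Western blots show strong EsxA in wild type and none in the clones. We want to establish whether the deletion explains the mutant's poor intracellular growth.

A report of failed complementation could underestimate rescue by nearly the whole gap between mutant and wild type. Growth appears to need very little EsxA, and the control band proves only that wild-type amounts are detectable. All five clones therefore remain eligible, and we provisionally expect growth near wild type.

We will choose three before infecting and report each. Fluorescence will be followed beside wild type and mutant for 72 hours at 25°C, in at least three independent experiments with similar starting loads. Each curve will be divided by its initial value.

Using the 72-hour fold changes, we will calculate rescue as (complement − mutant)/(wild type − mutant), with uncertainty estimated between experiments. We will accept clones that reproducibly exceed the mutant and approach wild type. If rescue fails, we will check the envelope lipid PDIM by thin-layer chromatography.

Expression will be reported separately, with a detection limit from diluted wild-type lysate. The evidence behind our expectation is narrow and the minimum EsxA requirement is unknown, so the infections will decide.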